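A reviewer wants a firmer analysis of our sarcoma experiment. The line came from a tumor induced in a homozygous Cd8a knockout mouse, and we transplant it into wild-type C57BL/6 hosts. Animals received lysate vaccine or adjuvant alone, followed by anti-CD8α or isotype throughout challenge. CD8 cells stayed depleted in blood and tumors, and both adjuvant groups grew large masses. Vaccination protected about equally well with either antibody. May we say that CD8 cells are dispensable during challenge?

Yes, provided your estimate is precise enough to exclude a meaningful loss of protection. Unchanged protection is ambiguous when tumor cells express the depletion target, since the antibody may then hold back the tumor in place of the lymphocytes it removed. Your sarcoma arose in a mouse without a functional Cd8a gene, so it cannot make that target. The standard reading applies.

Work with log tumor burdens. Let A be the adjuvant mean minus the vaccine mean in isotype recipients, and let B be the same difference in depleted mice. The CD8 contribution is A minus B. Obtain its confidence interval from the interaction in a two-way analysis of variance, and show the reviewer how its upper limit compares with A.

Include your depletion measurements and the growth of the depleted adjuvant group, which establish that the antibody worked and that protection remained measurable. If the upper limit is small, state that CD8 cells were not required during challenge under these conditions. If the interval is wide, say that no contribution was detected.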